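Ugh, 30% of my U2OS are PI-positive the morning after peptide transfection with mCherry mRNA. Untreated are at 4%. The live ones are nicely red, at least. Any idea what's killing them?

Most likely the peptide, especially any unbound excess, is damaging their membranes. Keep the mRNA constant, try half and a quarter as much peptide, and switch to complete medium after two to four hours. Aim for about 80% confluence, as sparse cells get hit harder. If less peptide costs too much expression, compare fresh complexes with some kept a month at 4°C. Ageing can make WRAP5 particles gentler, though your system may differ.

Check the readout too, because mCherry spills into the PI channel and can make live red cells look dead. Run transfected cells without PI, or use DAPI instead. If they look healthy and attached, do this first.

Add peptide-only and mock wells to the repeat. Death with peptide alone supports lysis, while death in the mock points to serum starvation or handling. If only the complexes kill, try modified, dsRNA-depleted mRNA, and fall back on an mRNA lipid reagent.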